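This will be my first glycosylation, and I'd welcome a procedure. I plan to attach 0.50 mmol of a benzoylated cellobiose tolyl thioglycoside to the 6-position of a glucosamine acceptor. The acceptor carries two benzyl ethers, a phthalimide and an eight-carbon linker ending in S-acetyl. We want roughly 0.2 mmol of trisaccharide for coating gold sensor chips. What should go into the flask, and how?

A useful habit is to ask whether the feature that makes one reactant activatable turns up anywhere else in the mixture. Activators respond to chemistry and cannot know which site you intended. A related group, even a sluggish one at the end of a chain, may get caught up in the reaction.

Your donor is activated through sulfur, and your acceptor has sulfur in its thioester. The standard recipe, mixing both sugars and adding NIS/TfOH or p-TolSCl/AgOTf, can give almost no product with such an acceptor. The likely explanation is that the promoter attacks both sulfurs, though there is no direct proof.

You should therefore let the donor use up the promoter on its own. Stir it in 5 mL of dry dichloromethane with activated 4 Å sieves for half an hour, then cool to −78 °C. Add 1.5 mmol of AgOTf in 1:1 ether/dichloromethane straight into the liquid. Five minutes later, add 0.50 mmol of p-TolSCl, avoiding any excess. Its colour should fade in seconds, and TLC should show no donor within about ten minutes.

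Only now add 0.45 mmol of acceptor in dichloromethane, slowly down the cold wall. Warm to −20 °C over an hour, quench with diisopropylethylamine when the acceptor is gone, and filter through Celite. Yields near 70% are possible, though established for few pairs, and 50% would meet your need. Try a tenth of this scale first, confirming the product mass and the S-acetyl peak near 2.3 ppm.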